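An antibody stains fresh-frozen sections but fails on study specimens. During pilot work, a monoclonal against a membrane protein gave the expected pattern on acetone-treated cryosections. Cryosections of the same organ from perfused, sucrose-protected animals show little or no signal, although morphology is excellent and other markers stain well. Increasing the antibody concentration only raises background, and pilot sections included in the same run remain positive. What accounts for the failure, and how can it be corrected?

Aldehyde fixation has most likely masked the epitope. Acetone precipitates proteins without cross-linking them, whereas formaldehyde can modify or hide the single site a monoclonal recognizes. The positive pilot sections show that the reagents work, and other markers can stain well because epitopes differ in sensitivity.

Try antigen retrieval on spare study sections, comparing 10 mM citrate at pH 6 with Tris-EDTA at pH 9, each for 10 to 20 minutes at about 95 °C. Dry sections thoroughly onto charged slides first, and use 80 °C for 30 minutes if they lift. If heat fails, try 1% SDS for five minutes with thorough washing, or a brief protease digestion. Return to the original antibody concentration and include a no-primary control, since retrieval can raise background.

A less likely cause is access, because acetone also permeabilizes. Compare no detergent with 0.1% Triton X-100 or saponin in the same run. To confirm fixation as the cause, give fresh-frozen sections either acetone alone or 4% paraformaldehyde followed by acetone, using fixation times from ten minutes to that of the study.

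Some conformational epitopes never recover. In that case, switch to an antibody validated on formalin-fixed tissue and check it against the pilot pattern. For future animals, shorten postfixation or collect some tissue fresh-frozen. If even brief 4% fixation blocks staining, test 1% on pilot sections, since a lower concentration may spare the epitope at some cost to morphology.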